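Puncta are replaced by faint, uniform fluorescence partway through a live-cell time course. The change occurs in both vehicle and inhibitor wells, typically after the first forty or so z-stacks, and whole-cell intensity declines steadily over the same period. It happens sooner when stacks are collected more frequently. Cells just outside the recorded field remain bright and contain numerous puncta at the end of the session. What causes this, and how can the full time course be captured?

This is almost certainly photobleaching. The loss tracks the number of exposures, ignores treatment and spares cells outside the field. As the signal falls, puncta sink into the background.

To capture the full course, spread the available light over the whole session, aiming initially for a five- to tenfold lower total dose:

- Reduce excitation power and exposure until puncta are just reliably countable. Recover signal with 2 × 2 binning or a slightly wider pinhole.
- Take fewer slices, such as three to five at 1 µm spacing.
- Image every 5 to 10 minutes for counts, saving short, fast bursts for tracking.
- Use hardware autofocus, find cells in transmitted light, and check that illumination is off between frames.
- Use a spinning disk with a sensitive camera if available.

Test the settings by running the full number of stacks on vehicle cells. Aim for less than about 10 to 20% intensity loss, with final puncta counts matching a previously unexposed field. Rounding, blebbing or stalled movement indicates phototoxicity and calls for less light still.

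If fading persists, image fresh fields at each time point or fix parallel wells, accepting the loss of single-cell histories. Software correction can handle mild fading, but cannot recover vanished puncta, so use only the early frames of existing movies.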